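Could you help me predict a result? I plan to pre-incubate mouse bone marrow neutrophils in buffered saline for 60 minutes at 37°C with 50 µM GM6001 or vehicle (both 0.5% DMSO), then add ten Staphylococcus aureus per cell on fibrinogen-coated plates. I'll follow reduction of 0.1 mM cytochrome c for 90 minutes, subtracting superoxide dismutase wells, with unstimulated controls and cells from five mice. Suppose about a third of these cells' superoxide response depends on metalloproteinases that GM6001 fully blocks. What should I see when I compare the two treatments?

The superoxide dismutase-inhibitable part of cytochrome c reduction measures superoxide released outside the cells. Staphylococci at ten per neutrophil on fibrinogen should trigger a clear response, and an hour with GM6001 gives ample time to block the metalloproteinases beforehand.

DMSO deserves a moment's thought, because 0.5% is roughly 70 mM and it is a radical scavenger. However, it mainly scavenges hydroxyl radicals and reacts negligibly with superoxide under these conditions, so it will not compete meaningfully with cytochrome c. It might dampen neutrophil activity slightly, but both groups receive the same concentration for the same time. It should therefore neither create a difference nor hide the one you have proposed.

After subtracting the dismutase wells, you should see the signal rise well above the unstimulated controls in both groups, but more slowly with GM6001 while the burst is under way. Absolute output will vary between mice, so compare each animal's treated cells with its own vehicle wells, using the five mice as your replicates.

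Expect the GM6001-treated cells to release about two-thirds as much stimulated superoxide as the vehicle-treated cells. For example, a net absorbance rise of 0.30 with vehicle would become roughly 0.20 with the inhibitor.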